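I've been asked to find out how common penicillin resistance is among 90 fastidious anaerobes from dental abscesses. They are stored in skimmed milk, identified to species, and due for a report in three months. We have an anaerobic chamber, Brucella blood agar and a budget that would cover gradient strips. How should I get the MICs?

The easy choice would have me counting negatives from a shortcut test. Whenever a shortcut misses positives but seldom invents them, its positive calls survive checking, while its errors sit unnoticed among the results that nobody repeats.

Penicillin strips behave that way in these organisms. For unknown reasons they tend to give lower MICs than agar dilution, so I could file resistant isolates as susceptible and send out a falsely reassuring report.

I can start with strips, provided that I treat their rate as probably too low and confirm the susceptible calls. With three months, I can put all 90 through agar dilution. I'll use Brucella agar with 5% sheep blood, hemin and vitamin K, spot about 100,000 colony-forming units, include reference strains, and read after 48 hours anaerobically. The agar dilution rate is the one I'll report.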